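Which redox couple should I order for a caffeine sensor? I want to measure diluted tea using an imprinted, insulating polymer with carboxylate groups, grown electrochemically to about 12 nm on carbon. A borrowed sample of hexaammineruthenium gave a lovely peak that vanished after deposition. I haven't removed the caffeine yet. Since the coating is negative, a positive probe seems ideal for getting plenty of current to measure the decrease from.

Try ferricyanide first. Caffeine binding can only lower the current appreciably if the coating still limits the probe's reaction once the template is gone. Washing leaves such films thinner and more porous, so hexaammineruthenium may return to nearly its bare response and stay there when caffeine binds. Its disappearance after deposition doesn't predict sensitivity. The suppression you expect with a negative probe is useful here.

Extract the caffeine, then measure I₀ in 10 mM ferricyanide in phosphate buffer, pH 7.4. Look for substantial but clearly incomplete recovery toward the bare peak. Rinse with a set volume of water, stir in probe-free caffeine solution for about half an hour, repeat the rinse and measure I. Calculate S = (I₀ − I)/I₀, and do everything again on a polymer grown without caffeine.

This preference comes from a single polymer with another template, so run your borrowed probe through the same sequence on fresh electrodes. Order whichever gives a strong S with the better margin over the control, then check blanks and spiked tea.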